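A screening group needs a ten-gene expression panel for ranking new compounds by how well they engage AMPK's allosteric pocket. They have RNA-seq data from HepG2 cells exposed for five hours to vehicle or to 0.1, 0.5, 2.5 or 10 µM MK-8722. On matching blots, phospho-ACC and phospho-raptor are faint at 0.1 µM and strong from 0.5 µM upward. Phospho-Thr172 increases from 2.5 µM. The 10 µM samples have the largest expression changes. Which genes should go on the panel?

**1. What do expression changes across such a series represent?**

They can reflect different mechanisms at different doses. Low concentrations of MK-8722 activate AMPK by binding it, while high ones can also hinder respiration and raise AMP. A panel drawn from the 10 µM samples could therefore reward compounds that merely disturb mitochondria. Filtering for AMPK dependence would not fix this, as both mechanisms use the kinase.

**2. Which samples should supply the genes?**

Use the lowest dose combining strong substrate phosphorylation with near-baseline Thr172, which here is 0.5 µM. Compare those samples with vehicle and pick the most reproducible responders, even if fewer than ten qualify. The Thr172 increase from 2.5 µM is grounds for caution, although it does not prove stress.

**3. What should be verified before compounds are ranked?**

The dose window is poorly established for longer treatments, so confirm normal oxygen consumption after five hours at 0.5 µM. Run phenformin too, since stress may move the same genes. Titrate each hit separately, because the window differs between compounds.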